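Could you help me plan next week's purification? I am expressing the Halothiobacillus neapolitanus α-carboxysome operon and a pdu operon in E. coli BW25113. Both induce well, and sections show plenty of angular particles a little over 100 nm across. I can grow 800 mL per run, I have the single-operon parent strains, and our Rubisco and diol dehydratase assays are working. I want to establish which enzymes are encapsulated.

Split your culture into two 400 mL portions before lysis, and give each compartment its own unmodified purification. Either procedure can miss the other population despite their similar sizes. The reason is unknown, so a hybrid may not recover both.

Use the first portion for carboxysomes.
1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB containing 10% CelLytic B and protease inhibitors. Sonicate twelve times for 30 seconds, resting 30 seconds between bursts.
3. Remove debris at 12,000 × g for 10 minutes. Collect particles at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and centrifuge through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot the fractions, looking near 40%.

Use the second for Pdu compartments.
1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Resuspend in 25 mL of a 2:3 mixture of that buffer and B-PER II, with 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes.
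3. Clarify at 12,000 × g for 10 minutes, then pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture and resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Finish with three one-minute clearing spins at 12,000 × g.

Measure both enzymes in both preparations, blot for both shell families, and confirm integrity by electron microscopy. Expect mixed shells with mostly separate cargo. Both activities may be below the parents', with dehydratase perhaps halved. Trace any missing enzyme through the lysate and discarded fractions before declaring it unencapsulated.

Selectivity needs verifying in E. coli, so put each parent through both procedures. Finally, image both cargoes in intact cells in two colours, since purification cannot exclude particles holding both.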